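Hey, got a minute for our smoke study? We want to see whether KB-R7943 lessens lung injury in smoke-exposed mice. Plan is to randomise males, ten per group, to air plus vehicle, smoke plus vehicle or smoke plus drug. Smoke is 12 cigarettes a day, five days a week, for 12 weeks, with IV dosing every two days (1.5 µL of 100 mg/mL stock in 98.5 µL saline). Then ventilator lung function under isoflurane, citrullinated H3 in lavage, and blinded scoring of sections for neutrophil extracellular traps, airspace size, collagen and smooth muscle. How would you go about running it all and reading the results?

KB-R7943 inhibits reverse-mode sodium/calcium exchange, limiting calcium entry that can help neutrophils citrullinate histones and release traps. Your injections deliver 150 µg, roughly 6 mg/kg in a 25 g mouse.

Could twelve weeks of it change the lungs regardless of smoke? The injection stress is shared by all groups, and to mimic protection the drug would have to independently shift mechanics, airspace size and remodelling towards normal together. That's unlikely, and smoke plus drug versus smoke plus vehicle directly measures the net benefit you're asking about.

I'd go ahead, matching the vehicle's solvent content, rotating tail vein sites and testing the groups in mixed order at a fixed interval after the last exposure. Measure function first, then lavage one lung and fix the other at constant inflation pressure.

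First confirm injury in smoke plus vehicle against air, expecting more citrullinated H3 and traps, modestly larger airspaces, and more collagen and smooth muscle. If the drug moves these and lung function towards the air values, conclude that it lessens smoke injury, with reduced trap formation accompanying the protection.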